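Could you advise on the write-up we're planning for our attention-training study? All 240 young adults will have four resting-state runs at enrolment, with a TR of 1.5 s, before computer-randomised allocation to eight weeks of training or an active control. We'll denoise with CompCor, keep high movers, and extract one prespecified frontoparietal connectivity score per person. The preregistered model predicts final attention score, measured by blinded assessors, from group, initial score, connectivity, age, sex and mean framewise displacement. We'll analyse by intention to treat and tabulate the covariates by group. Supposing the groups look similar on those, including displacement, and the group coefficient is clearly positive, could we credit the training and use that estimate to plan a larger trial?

The natural worry is head motion, since CompCor leaves some artefact behind and you are keeping high movers. Your connectivity score may partly measure restlessness, which could itself predict attention. However, the scans precede randomisation, so whatever that score contains cannot be systematically related to allocation. A contaminated covariate may improve precision less than you hoped, but it will not manufacture a training effect. It would matter if you interpreted the connectivity coefficient as evidence about brain function, which your question does not require.

Practice on the test and regression to the mean would also raise some final scores, but they should operate in both arms, and you adjust for initial score. Blinded assessment guards against generous scoring, while the active control accounts for contact and expectation to the extent that it is equally credible. Similar covariates in your table are reassuring, although the causal claim rests on random allocation and would survive a modest chance imbalance.

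Selective dropout could still produce a positive coefficient, for example if people who struggled with training skipped the final assessment. Nothing you describe suggests this, and intention to treat already commits you to following up those who stop. The completion figures for each arm will show whether there is much room for it.

For planning, 120 people per arm gives a 95% interval of roughly a quarter of a standard deviation either side, probably narrower after adjustment. An estimate carried forward because it was clearly positive also risks being somewhat optimistic.

So yes, run the preregistered analysis unchanged and, provided follow-up is reasonably complete, credit the training with improving this attention score relative to the active control. Report the adjusted difference with its interval, and use it to plan the larger trial, powering for a value towards the lower end that would still be worth detecting.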